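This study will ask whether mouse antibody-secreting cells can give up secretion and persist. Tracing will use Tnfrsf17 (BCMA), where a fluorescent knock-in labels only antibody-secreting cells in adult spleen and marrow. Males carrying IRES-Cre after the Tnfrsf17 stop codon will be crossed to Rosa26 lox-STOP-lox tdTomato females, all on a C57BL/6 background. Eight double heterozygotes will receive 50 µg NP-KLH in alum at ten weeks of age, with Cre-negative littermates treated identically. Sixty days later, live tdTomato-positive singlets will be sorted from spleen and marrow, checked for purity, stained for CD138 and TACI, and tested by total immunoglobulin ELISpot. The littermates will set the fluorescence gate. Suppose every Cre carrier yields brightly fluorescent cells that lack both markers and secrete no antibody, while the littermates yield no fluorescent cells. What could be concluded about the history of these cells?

A red cell is one in which the stop cassette has been removed, either in that cell or in any ancestor. The change is permanent, and Rosa26 then drives the fluorescence, so brightness tells me nothing about when Cre acted or how strongly Tnfrsf17 was expressed.

I have little doubt that the cells are really labelled. The negative littermates argue against autofluorescence and a leaky stop cassette, while sorting live singlets and checking purity make debris and doublets unlikely. Handling can strip CD138 or impair secretion, but losing both markers and all secretion in every mouse would be harder to explain that way.

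Did these cells ever secrete, though? The fluorescent knock-in shows where the gene is detectably active in adult spleen and marrow. It says nothing about embryos, young animals or other tissues, and it could miss a brief, weak pulse. This Cre needs no inducer, so it could have acted at any time in development, during the ten weeks before immunization, or in the sixty days afterwards. The reporter comes from the mother, which rules out its having recombined in the father's germline, but leaves all those later opportunities open.

If even a few blood progenitors briefly expressed Tnfrsf17, they could supply red lymphocytes or myeloid cells for life. Activated B cells that expressed it without ever secreting could also stay red. Such cells could lack both markers, give no spots, and appear in every carrier and no littermate, exactly as observed. Eight concordant mice cannot separate this from lost secretion, since normal development would repeat in each.

I would conclude only that these cells or their ancestors experienced Cre activity at some time. They might be former secretors, but I cannot tell. To find out, I would switch to tamoxifen-inducible Cre at the same locus and label after immunization, checking just after the pulse that only secreting cells are red, and keeping immunized carriers without tamoxifen to measure labelling outside that window.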